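A hematologist would naturally assume that an analyzer classifies isolated white cells as reliably as fresh blood. But isolation makes neutrophils release myeloperoxidase, the enzyme by which some machines recognize them, and the pale ones get called monocytes. A cell's history can erase its identifying signal.

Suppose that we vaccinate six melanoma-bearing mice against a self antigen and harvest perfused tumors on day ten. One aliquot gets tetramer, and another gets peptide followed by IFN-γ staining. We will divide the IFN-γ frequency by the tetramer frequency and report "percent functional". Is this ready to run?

This total also rests on a losable signal, so altered cells may go uncounted. Like the pale neutrophils, tumor T cells can escape tetramer detection, probably through scarce or weakly binding receptors. Strong peptide still draws IFN-γ from impaired cells, so "percent functional" can exceed 100. Here the tumor, rather than handling, is the likely source, and neither assay supplies a true total. Amend the plan.

1. Report both background-subtracted frequencies for tumor and blood, without using tetramer as a denominator for function.
2. Stimulate with 1 µg/mL peptide for five hours, adding brefeldin A after one. Keep CD3-low and CD8-low cells.
3. Judge impairment by tenfold peptide titration, IFN-γ per responder and CD107a exposure.
4. Process spleen like tumor to reveal dissociation artifacts.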